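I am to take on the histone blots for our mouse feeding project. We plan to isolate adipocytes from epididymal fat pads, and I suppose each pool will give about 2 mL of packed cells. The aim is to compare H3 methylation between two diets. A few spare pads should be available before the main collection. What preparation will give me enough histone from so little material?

I should try acid extraction of whole cells on the spare pads and check recovery before committing the cohort. In women's abdominal subcutaneous adipocytes, it gives twice to three times the protein of the less consistent sucrose/NP-40 nuclear route, stains as roughly two-thirds histone, and keeps essentially all H3 and most H2B. My species, depot and scale differ, so I can't assume those figures.

After reserving some washed cells, I'll drain the rest, start with an equal volume of 0.33 M sulfuric acid, and immediately apply five Dounce strokes. I'll skim the oil after 10 minutes at 250 × g, then rotate the recombined pellet and liquid for 2 hours at 4°C. Next I'll spin at 100,000 × g for an hour at 4°C, precipitate the supernatant overnight on ice in 25% trichloroacetic acid, respin, and wash four times with ice-cold acetone.

I'll blot equal cell equivalents of reserved cells and extract for H3 and H2B, and adopt the method once that shows good recovery.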